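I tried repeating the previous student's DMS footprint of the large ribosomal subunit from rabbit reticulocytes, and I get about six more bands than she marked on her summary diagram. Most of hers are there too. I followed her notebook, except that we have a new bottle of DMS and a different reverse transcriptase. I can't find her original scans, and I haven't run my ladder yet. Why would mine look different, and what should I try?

My best bet is that your result is fine and her diagram shows only the bands she chose to mark. Summaries usually omit weak bands, anything not on A or C, and stops that also appear in untreated RNA, so recovering most of hers with six extras is reasonable agreement.

If the difference is real, suspect the reverse transcriptase first. Enzymes pause differently at stable structure and natural modifications, both plentiful in 28S rRNA, and differ in how readily they read through methylated bases. Next comes the DMS. Old bottles hydrolyse, so the same volume of fresh reagent can bring up weak sites. Less likely, your subunits have loosened or been nicked during preparation.

One gel should settle most of this. Run a no-DMS control and samples treated with a quarter, half and all of your usual dose, beside a dideoxy ladder made with the same primer. Extend the control and full-dose samples with her enzyme too, if you can borrow some. Remember that DMS stops run one nucleotide shorter than the corresponding ladder band, and treat all your matches to her diagram as provisional until you have that ladder.

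Bands present without DMS are pauses or nicks and can be left out. If they vanish with her enzyme, use that, or extend at 50 to 55 °C if yours tolerates it. Keep dNTPs around 0.5 mM, since low concentrations cause stops at ribose methylations. If the extras appear only at the top dose and the full-length product fades, use less DMS. Bands at A or C that rise steadily with dose while most of the primer still extends fully are real sites, which she probably missed or didn't score. Record any reproducible DMS-dependent bands at U too. They may be pseudouridines, which read as U in the ladder and may react more readily. That link doesn't always hold, so check them against an rRNA modification map or by CMCT mapping.

Should the extras be strong and clustered in one region, check the RNA's integrity and repeat with fresh subunits, paying attention to magnesium. It is also worth emailing her about her scoring cutoff and looking for the scans on the imager's computer.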